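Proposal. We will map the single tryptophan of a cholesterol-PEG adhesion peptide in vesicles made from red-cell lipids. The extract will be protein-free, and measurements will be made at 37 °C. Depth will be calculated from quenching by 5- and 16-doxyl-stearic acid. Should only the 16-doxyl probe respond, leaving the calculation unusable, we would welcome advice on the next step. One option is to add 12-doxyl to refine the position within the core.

Review. Background tryptophan from red-cell proteins would ordinarily concern me, but the extract contains none.

My reservation is that both the method and its fallback assume that a tethered reporter acts where it is drawn. A flexible tether permits encounters over a wide region, so the reporter's identity need not reveal where they occur. Adding another reporter of the same kind leaves that assumption in place.

In POPC, similar conjugates can show quenching by 16-doxyl alone while their tryptophan remains in water, probably because the label snorkels to the interface. Whether this happens in your stiffer, cholesterol-rich mixture needs testing. If it does, you would be refining a core position for a residue lying 1–2 nm further out, and might wrongly judge it unavailable for adhesion.

Please state that this outcome yields no depth and is compatible with surface exposure. Verify incorporation of both probes, since snorkeling would not wholly account for an unresponsive 5-doxyl. Then measure acrylamide Stern–Volmer constants with and without vesicles, at 290 nm excitation, including an untagged control. Record emission spectra under the same conditions, and claim burial only if strong protection agrees with a blue shift or brightening. Because unattached peptide would mimic surface exposure, obtain a separate binding curve with di-8-ANEPPS, using the 455/525 nm excitation ratio at 670 nm emission. Binding together with retained accessibility and emission near 350 nm would place the tryptophan at or just outside the headgroups.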